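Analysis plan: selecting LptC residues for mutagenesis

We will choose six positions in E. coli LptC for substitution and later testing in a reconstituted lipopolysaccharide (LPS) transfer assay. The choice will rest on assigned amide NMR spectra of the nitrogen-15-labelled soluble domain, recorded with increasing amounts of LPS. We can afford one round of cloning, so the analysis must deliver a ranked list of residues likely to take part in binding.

The list depends most on the ligand, and we will begin with smooth LPS, which carries the O-antigen. At 0.8 mg/mL it produces small, mappable shifts in soluble LptC. Rough LPS is simpler, but it can show no binding even in detergent, leaving nothing to rank. An advantage under matched conditions has not been established, so this is a practical first choice.

1. We will use laboratory-purified smooth LPS in 50 mM sodium phosphate, 150 mM NaCl, pH 8, at 25 °C. Serotype O157:H7 material works under these conditions. Any commercial product or other serotype will need a pilot titration.
2. We will record an LPS-free reference, then add 0.1 mg/mL. A control sample will receive equal volumes of buffer throughout.
3. Before each further addition, we will calculate I/I₀, each peak's intensity divided by its reference intensity. This is a precaution, since smooth LPS erases signals across whole domains in some sugar- or membrane-binding proteins.
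4. While the ratios track the control, we will continue to 0.2, 0.4 and 0.8 mg/mL. LPS aggregates, so we will neither expect saturation nor fit a Kd to its total concentration.
5. We will calculate Δδ = √[ΔδH² + (ΔδN/5)²] against the control, mark values above two standard deviations on the structure, and look for clusters. The cutoff may be just 0.02 ppm.
6. We will repeat this with the LptC–LptA complex, for which about 2 mg/mL is also workable. Its interface can show shifts that LptC alone lacks.

Domain-wide signal loss will be reported as a binding domain and will not be used to rank residues, and we will not count on lower doses to recover shifts. Unchanged spectra will send us to a second binding assay. Shifts will not be taken to distinguish lipid A contacts from sugar contacts. Where clusters appear, their six most perturbed accessible residues will go forward to cloning.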